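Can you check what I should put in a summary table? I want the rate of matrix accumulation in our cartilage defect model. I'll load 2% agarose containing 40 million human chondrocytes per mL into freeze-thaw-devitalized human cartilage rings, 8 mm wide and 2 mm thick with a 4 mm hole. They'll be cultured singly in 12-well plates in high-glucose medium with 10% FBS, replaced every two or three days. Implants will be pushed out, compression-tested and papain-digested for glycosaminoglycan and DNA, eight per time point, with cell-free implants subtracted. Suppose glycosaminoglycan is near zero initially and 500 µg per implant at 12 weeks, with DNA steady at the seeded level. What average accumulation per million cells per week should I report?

Report about 41 µg of glycosaminoglycan per million cells per week, labelled as mean net accumulation over 12 weeks.

The implant volume is π × (2 mm)² × 2 mm, or 25.1 µL. At 40 million cells per mL, that holds just over one million cells, and steady DNA supports using this number throughout. Dividing 500 µg by 1.005 million cells and 12 weeks gives roughly 41.

Glycosaminoglycan leaching from the devitalized ring could enter the gel, but your cell-free subtraction accounts for that. Some newly made material will escape into the medium, which does not affect this figure because accumulation means the amount retained in the implant.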